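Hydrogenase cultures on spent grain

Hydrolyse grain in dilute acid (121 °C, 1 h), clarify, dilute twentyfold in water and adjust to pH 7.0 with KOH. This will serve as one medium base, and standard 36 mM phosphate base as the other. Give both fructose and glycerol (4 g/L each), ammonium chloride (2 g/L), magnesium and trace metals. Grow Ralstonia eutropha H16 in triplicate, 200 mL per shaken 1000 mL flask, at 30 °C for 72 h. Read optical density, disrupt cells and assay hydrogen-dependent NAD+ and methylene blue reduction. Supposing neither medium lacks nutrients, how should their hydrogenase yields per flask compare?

The phosphate medium should give much more hydrogenase per flask in both assays, because the hydrolysate cultures will probably acidify and stall early.

Adjusting to pH 7.0 with KOH sets the starting pH but does not hold it. Ammonium chloride at 2 g/L is about 37 mM, and each ammonium ion assimilated releases roughly one proton. The fructose alone could support roughly 2 g/L of dry cells, which at about 12% nitrogen means around 17 mM acid, with more to follow from growth on glycerol. The 36 mM phosphate base can absorb roughly 15 mM before reaching pH 6, so even that medium will drift.

Grain does contribute phosphate, peptides and acetate, but after twentyfold dilution these probably offer only a few millimolar of useful buffering. Using its amino acids would spare some ammonium, though too little to close the gap. The hydrolysate is therefore likely to fall to about pH 5 or below, where R. eutropha grows very poorly, before the fructose is exhausted.

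That timing costs enzyme as well as biomass. In fructose–glycerol medium, the hydrogenases are strongly derepressed after fructose runs out and the cells shift to slow growth on glycerol. A culture that stalls beforehand misses the main production phase. Expect lower optical density and probably lower activity per cell, both for NAD+ reduction by the soluble enzyme and for methylene blue reduction, the usual assay for the membrane-bound enzyme. The size of the shortfall will need measuring, but it would say little about the nutritional value of spent grain.

For a fair comparison, add the same 36 mM phosphate to the hydrolysate, or hold both media near pH 7 by adding base. Follow pH and residual fructose during the 72 h to confirm that both sets of cultures reach the glycerol phase.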